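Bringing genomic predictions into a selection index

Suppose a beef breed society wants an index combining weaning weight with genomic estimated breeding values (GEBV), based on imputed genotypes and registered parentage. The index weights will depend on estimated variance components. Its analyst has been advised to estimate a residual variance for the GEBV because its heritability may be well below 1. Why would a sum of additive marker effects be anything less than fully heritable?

Heritability here measures how closely the GEBV follows the recorded pedigree, and the expectation of 1 requires both genotypes and pedigree to be correct. In beef cattle with imputed genotypes and recorded pedigrees, estimates range from near 1 down to about 0.4. Imputation therefore does not inevitably lower them.

The cause of the low values is unsettled. Genotyping or imputation errors could add variation that relatives do not share, while wrong parentage could make the model expect resemblance between the wrong animals. Weak pedigree links could also shift real genetic variance into the residual. Fixing the residual near zero conceals the discrepancy, whatever its origin.

The analyst should use pedigree-matched animals outside the training set and fit bivariate REML. The GEBV takes a mean, while adjusted weaning weight takes contemporary group, maternal genetic and permanent environmental effects. Both additive variances, their covariance and both residual variances are estimated, plus the residual covariance where animals have both records. The index committee should receive these components, with GEBV heritability, the genetic correlation and their standard errors.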